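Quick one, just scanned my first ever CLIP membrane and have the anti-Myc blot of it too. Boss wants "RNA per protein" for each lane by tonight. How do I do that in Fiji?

Divide each lane's background-subtracted RNA signal by its background-subtracted Myc signal.

Open the original TIFFs and tick Integrated Density under Set Measurements in the Analyze menu. On the RNA scan, draw a rectangle covering the band and its smear. Move that same box across the lanes and onto an empty patch, pressing T each time, then click Measure in the ROI Manager. Subtract the empty patch's RawIntDen from each lane's. Repeat for the Myc bands, divide, and set your UV-treated control to 1.

If label lines up with an extra Myc band, give each band its own ratio, since a minor form or a fragment made after lysis can carry most of the label.

Bands should read higher than background, so invert the image if they don't. Saturated bands need a shorter exposure, and Typhoon .gel files need the Linearize GelData plugin first.

Send both uncropped images with the ratios, labeled as relative RNA signal per protein. Any no-UV lane should be near zero.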